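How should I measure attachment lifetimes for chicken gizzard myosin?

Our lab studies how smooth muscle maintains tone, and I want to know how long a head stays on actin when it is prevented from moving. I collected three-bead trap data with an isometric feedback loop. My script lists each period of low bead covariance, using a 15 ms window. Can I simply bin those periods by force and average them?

**Accepted answer:** First make sure each period is a whole attachment. With cardiac myosin under feedback, covariance sometimes blips up to the unbound value although the head never lets go. I can't say whether gizzard myosin does this, but long attachments would suffer badly. If false endings are as frequent as real ones, your mean lifetime halves.

Plot the force on the bead in the steered trap, and get its baseline and scatter from long unbound sections. Wherever a break lasts under 30 ms (two windows) and that force also fails to drop back to baseline, stitch the two periods together. Leave all other breaks, since quick rebinding does happen.

Stitch before applying your 30 ms minimum duration or calculating loads, and zero each load against the relaxed signal after the last release. For a roughly exponential bin, the lifetime is then the mean duration minus 30 ms.

Say what fraction you stitched, and try other break limits. Be wary of stitches at very low force or with a slow loop.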